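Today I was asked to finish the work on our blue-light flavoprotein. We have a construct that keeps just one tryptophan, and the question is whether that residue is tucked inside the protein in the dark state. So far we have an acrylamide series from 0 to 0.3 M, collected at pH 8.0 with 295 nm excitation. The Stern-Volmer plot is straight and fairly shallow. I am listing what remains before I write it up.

That slope averages over everything emitting, and straightness does not prove there is only one emitter. At this pH a protein tyrosine may be ionized, absorbing at 295 nm and fluorescing at 340-345 nm like a partly exposed tryptophan. Before claiming burial, I need a construct with no tryptophan, measured under matched conditions. Negligible emission would let the usual analysis stand. Appreciable emission means the slope could be wrong in either direction. In that case I will put 7-azatryptophan at the position and observe it selectively, exciting at 310 nm and detecting near 380 nm.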